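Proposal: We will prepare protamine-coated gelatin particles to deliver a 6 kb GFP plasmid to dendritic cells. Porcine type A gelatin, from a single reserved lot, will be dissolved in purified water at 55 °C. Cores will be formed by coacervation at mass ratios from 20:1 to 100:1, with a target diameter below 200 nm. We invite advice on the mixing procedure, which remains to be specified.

Review: Variation between gelatin lots is a common objection, which the reserved supply answers. My concern is that the only temperature given belongs to dissolution, and will become the assembly temperature by default. Wherever a material's structure depends on heat, such a default can decide the product, because the components associate in whatever form they have at that moment.

Gelatin is largely without helices above about 40 °C. That may explain why, at 100:1, mixing with plasmid at 55 °C yields particles more than twice as wide as at 37 °C, and much more varied. If the other ratios behave similarly, the applicants could miss their target throughout and abandon a workable carrier.

The proposal should state that the gelatin is cooled to 37 °C before any plasmid is added. Warm the DNA, at 100 µg/mL, to match, add it to an equal volume of gelatin, and vortex at top speed for one minute. Select a ratio just to the negative side of charge neutrality, so that the cationic protamine can bind. Further heating belongs between assembly and coating, where it stabilizes the cores without chemical crosslinkers. That benefit is established at 30:1 and should be confirmed at any other ratio. For this stage, specify four cycles of 30 minutes at 55 °C and 5 minutes at 0 °C.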